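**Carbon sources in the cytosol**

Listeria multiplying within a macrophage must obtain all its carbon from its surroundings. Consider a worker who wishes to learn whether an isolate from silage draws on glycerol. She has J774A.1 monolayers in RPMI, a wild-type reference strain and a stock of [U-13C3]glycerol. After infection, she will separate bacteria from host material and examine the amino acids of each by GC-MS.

Remove all glucose at the moment of infection. Wash the glucose-grown monolayers, add glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, and harvest after only about six hours, since longer deprivation injures them. Resist leaving a little glucose for their health, because even 2.5 mM can yield flourishing cultures with no label in host or bacteria. Evidence on the threshold is scant, but a parallel dish containing glucose will check the effect. When both fractions lack label, suspect delivery and repeat alongside the reference before judging the isolate.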